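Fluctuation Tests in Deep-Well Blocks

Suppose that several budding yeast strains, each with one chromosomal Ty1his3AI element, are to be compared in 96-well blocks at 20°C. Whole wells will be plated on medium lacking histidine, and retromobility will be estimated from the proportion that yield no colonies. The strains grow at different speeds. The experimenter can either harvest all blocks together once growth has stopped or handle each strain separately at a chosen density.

Scoring wells as positive or negative still assumes that an event, once it occurs, stays detectable. With this reporter, that assumption is unsafe. In the BY4741/BY4742 background, apparent rates can be about six times lower in early stationary phase than in mid-exponential phase, for reasons that remain unknown. Regrowing density-fractionated stationary cells overnight at 30°C can also reduce their His+ fraction. Other backgrounds may behave differently, but the precautions cost little.

Seed the wells at 5,000 cells/mL, choosing a volume that will leave some wells without His+ colonies. Monitor spare wells, and allow slower strains longer to reach a common mid-exponential density. Plate whole wells at once, using parallel wells for viable counts.

If P0 is the proportion of wells without colonies and N is the number of viable cells per well, the apparent rate is −ln(P0)/N. Harvesting during growth gives higher estimates, which are not proven to be more accurate. Handle each strain separately, omit any outgrowth, and state the phase and number of doublings beside each rate.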